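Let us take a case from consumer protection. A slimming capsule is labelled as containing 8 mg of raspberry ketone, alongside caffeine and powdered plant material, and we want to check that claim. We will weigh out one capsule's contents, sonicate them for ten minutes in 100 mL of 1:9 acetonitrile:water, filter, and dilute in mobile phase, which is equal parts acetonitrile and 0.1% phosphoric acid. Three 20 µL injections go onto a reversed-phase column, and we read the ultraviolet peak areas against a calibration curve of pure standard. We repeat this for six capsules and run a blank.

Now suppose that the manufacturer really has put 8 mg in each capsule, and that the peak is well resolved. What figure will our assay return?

Let's follow a raspberry ketone molecule out of the capsule. It starts in a small crystal, and we drop it into water containing 10% acetonitrile. It is a small, neutral, moderately polar phenol, and we are asking for only 0.08 mg/mL. Its water solubility is roughly in the milligrams per millilitre range, so there is ample room for it. Ten minutes of sonication should disperse the powder and dissolve it. The bath warms a little, but our molecule has no bond that readily hydrolyses, and a simple monophenol will not appreciably oxidise in that time.

Next it bumps into plant particles, and we should ask whether it sticks. We have perhaps half a gram of solid in 100 mL. To lose even a tenth, we would need a solid-to-liquid distribution coefficient of about 20 mL/g. For such a weakly hydrophobic compound on ordinary plant powder, with acetonitrile present, a few mL/g is a more plausible rough estimate, costing a few percent at most. Charcoal or a deliberate slow-release coating could change that, but neither is described.

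Then it meets the filter. Some membranes, notably nylon, bind phenols, but at 80 µg/mL the loss should be small, especially if we discard the first millilitre or two. Liquid left in the cake has the same concentration as the filtrate, so it costs us nothing when we calculate from the original 100 mL. Our molecule then waits in acidic mobile phase, still neutral, dissolved and intact. It reaches the detector in the same form as the standard, and with a resolved peak, caffeine adds nothing to its area.

After applying the dilution factor, we should get close to 8 mg per capsule, roughly 7.5 to 8.2 mg allowing for small losses and analytical error. The assay should support the label.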